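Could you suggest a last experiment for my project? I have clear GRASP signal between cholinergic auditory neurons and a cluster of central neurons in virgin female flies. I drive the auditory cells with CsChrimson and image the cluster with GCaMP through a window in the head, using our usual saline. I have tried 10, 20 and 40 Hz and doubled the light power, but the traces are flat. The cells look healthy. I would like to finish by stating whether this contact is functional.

Block inhibition before deciding, because it can conceal the entire response however you vary the light. Apply 50 µM CGP54626 with 150 µM picrotoxin for 15 minutes, leave them on, and repeat your trains while recording from dendrites at the contact. Test 300 µM picrotoxin in the mixture too, as these doses derive from a single connection. Give driverless controls the same bath, since even unconnected neurons will become spontaneously active. A response timed to the light and missing from controls supports a suppressed, though possibly indirect, pathway. Present it beside your saline traces. Another blank leaves the question open.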